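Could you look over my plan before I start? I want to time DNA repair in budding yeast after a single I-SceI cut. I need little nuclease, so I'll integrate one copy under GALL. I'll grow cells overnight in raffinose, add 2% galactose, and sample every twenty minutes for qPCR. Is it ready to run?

Your clock assumes that nothing happens until the inducer arrives. Switches that are nominally off often pass some activity, and an irreversible reaction keeps a record of it all. A tetracycline switch that behaves well in E. coli, for instance, can run almost fully on without inducer in Pseudomonas putida, possibly for lack of repressor.

Your exposure is the night in raffinose. Cells cut then would begin repair early, making it look faster than it is.

I would change the promoter first. GALL is roughly fifty times weaker than full-length GAL1 when induced, but leakier in raffinose, probably because it keeps just one of the two adjacent Gal4 sites that Gal80 needs for complete inhibition. Use one copy of GAL1, and check it in raffinose with an integrated fluorescent reporter lacking a degron, subtracting autofluorescence. Keep stocks on glucose. Then measure the fraction already cut or repaired at time zero and in a final uninduced sample, and shorten the raffinose growth if it is too high.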